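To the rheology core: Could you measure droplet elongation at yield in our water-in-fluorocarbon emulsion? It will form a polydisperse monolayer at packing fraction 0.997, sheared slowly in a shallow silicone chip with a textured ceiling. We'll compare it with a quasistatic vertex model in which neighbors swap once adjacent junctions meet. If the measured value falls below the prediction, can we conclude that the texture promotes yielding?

We can measure it, but your comparison uses an ideal switching rule as its control. That rule has each element moving gradually until geometry forces a change. Slow operation doesn't secure this, and any early switching that occurs anyway will be counted as an effect of the treatment.

Your treatment is the texture. In other dense, confined emulsions, even non-adhesive contacts can collapse while roughly one junction width of flat interface remains, and junction-touching models overpredict elongation at yield. There is no established mechanism, and your liquids and confinement differ, so we regard this as a possibility to check. It could give you the proposed result even if the texture did nothing.

Please supply a smooth chip of the same depth, so that we can test the exchange rule there first. We'll track flat length, junction width and junction center separation through many events, locate the onset of fast collapse, and repeat at different frame and shear rates. Run your model at several cutoffs, with matching polydispersity and strain amplitude, and compare the one that fits smooth-chip yielding with our images. We'll measure equatorial packing in every movie. You can credit the texture if it lowers yield elongation below that calibrated baseline at the same packing.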